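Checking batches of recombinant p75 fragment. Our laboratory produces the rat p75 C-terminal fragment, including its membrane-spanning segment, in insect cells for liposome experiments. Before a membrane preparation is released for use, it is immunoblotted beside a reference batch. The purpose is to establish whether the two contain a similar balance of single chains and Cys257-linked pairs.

1. Extract both batches cold with protease inhibitors and 10 mM iodoacetamide, so that few new disulfides form during handling.

2. Use SDS sample buffer with 1% β-mercaptoethanol, or 10 µL per mL. This is the critical step. Leaving it out can smear the fragment and hide monomer, probably in aggregates, so a batch looks too rich in dimer. The membrane-spanning link survives this mild dose but may not survive the regular 5%.

3. On first use, compare 0%, 1% and 5% with vacant lanes between them, because reductant spreads and the recipe has only one laboratory's experience behind it. Use less if the dimer goes, and slightly more if the smear stays.

4. Heat and load test and reference together, because temperature and waiting time change how much is reduced.

5. Detect the intracellular domain, and divide the roughly 50 kDa signal by the 25–30 kDa signal. Fully reduced and C257A controls should lack the upper band, confirming its identity.

6. Record the ratio against the reference, with the reductant concentration, since the number depends on preparation.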